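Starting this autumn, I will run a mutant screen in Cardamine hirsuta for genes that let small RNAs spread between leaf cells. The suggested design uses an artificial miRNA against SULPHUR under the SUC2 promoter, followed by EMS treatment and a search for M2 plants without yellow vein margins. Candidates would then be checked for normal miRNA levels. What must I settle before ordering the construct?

The promoter matters most. In Arabidopsis Col-0 leaves, *pmr5* and *pmr6* keep easily visible, though reduced, SUC2 halos while losing half or more of their dye movement. I could walk straight past plants like those. With the miRNA made in the epidermis from ATML1, bleaching requires movement into the mesophyll, and both mutants turn partly green again. Whether Cardamine behaves this way is unsettled, and I can't promise more hits, but that is the design to start from.

1. I'll build ATML1 lines and verify epidermal expression and blade-wide bleaching in Cardamine. I want one insertion locus and miRNA abundance near that of an established SUC2 reporter.

2. After mutagenesis, I'll look for partial regreening in the M2. My score will be chlorotic area divided by rosette area, compared with the parent's. Modest changes count, since *pmr6* regreens only weakly.

3. I won't insist on normal miRNA levels. With SUC2 in Arabidopsis, *hasty* has less miRNA and also moves it poorly. For each low-abundance candidate, I'll divide the mesophyll level by the epidermal level. A ratio below the parent's supports a movement defect, and hemizygous reporter plants will show what lower production alone does.

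4. To separate transport from silencing within cells, I'll check for normal AGO1 loading. Ideally, SULPHUR mRNA will be unchanged in the epidermis but raised in whole leaves.

5. For the best candidates, I'll express P19 in the mesophyll, immunoprecipitate it, and normalise the captured artificial miRNA to miR159 to confirm that less arrives.

6. As an independent check in this species, I'll compare carboxyfluorescein movement from the upper to the lower surface of matched leaves. Roots can't substitute, because root movement is normal in *pmr5*.

I'm ordering the ATML1 construct and will mutagenise once I have a validated parent.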